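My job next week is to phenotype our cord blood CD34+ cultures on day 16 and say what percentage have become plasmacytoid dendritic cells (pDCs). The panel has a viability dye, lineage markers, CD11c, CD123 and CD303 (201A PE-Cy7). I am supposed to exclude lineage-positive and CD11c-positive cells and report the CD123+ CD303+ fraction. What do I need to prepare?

Above all, I need a blocking comparison. In these cultures, most CD303 staining on CD123-intermediate cells is nonspecific unless blocking is thorough, so the requested gate would give too high a percentage. A fluorescence-minus-one tube won't warn me, because it lacks the very antibody that sticks. Nor will I assume our everyday Fc blocker is enough. A routine blocker may leave this staining untouched, though that rests only on anecdote.

First, I will divide one sample among five tubes: unblocked, our everyday blocker, human IgG, TruStain FcX, and IgG with TruStain. Each of those two reagents lowers the false signal, and the pair removes nearly all of it while CD123-high cells keep their CD303.

Second, for the pair I will use 2.5 µL of each in 50 µL total, leave the cells for 15 minutes at room temperature, and add the antibodies without washing. IgG stocks differ, so ours needs titrating.

Third, within live, lineage-negative, CD11c-negative cells, I will gate the CD123-negative, intermediate and high populations separately and compare their CD303 across tubes. I am looking for a fall in the intermediate cells while the high cells hold steady.

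Fourth, if the intermediate signal stays, I will try IgG with True-Stain Monocyte Blocker. I will also sort those cells and measure CLEC4C mRNA, which encodes CD303, before believing the stain.

Fifth, if the signal falls selectively, I will begin by counting only CD123-high cells that remain CD303+. That rule hasn't been validated, and it leaves out a few TLR9-responsive cells and probable precursors, so I will write the definition beside the number.

No percentage goes out until I have seen the five tubes. Given a selective loss, the block that produced it goes into our protocol, and the cells that lost their staining go down as CD303-negative.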